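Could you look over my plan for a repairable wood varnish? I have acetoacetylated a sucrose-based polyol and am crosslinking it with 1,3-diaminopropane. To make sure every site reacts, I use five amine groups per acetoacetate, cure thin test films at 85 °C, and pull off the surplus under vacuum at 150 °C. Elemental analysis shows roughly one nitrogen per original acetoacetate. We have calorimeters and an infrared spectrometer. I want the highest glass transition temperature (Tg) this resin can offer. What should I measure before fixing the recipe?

Lower the feed first, because five amines per acetoacetate is probably well past your Tg maximum.

A large surplus leaves many diamines bound at only one end. With long diamines, stripping converts these into crosslinks by transamination, and Tg levels off. With yours, the loose end can apparently attack its own enamine to make a cyclic aminal. The ring size is the spacer length plus three, here a favorable six. That ring uses up a site, joins no chains, and persists under hot vacuum even in thin films. Your nitrogen result can look stoichiometric while this happens.

1. Prepare films at 0.8, 1.0, 1.2, 1.5, 2.0 and 2.5 amines per acetoacetate, plus your present recipe. Moles of diamine equal that ratio times moles of acetoacetate, divided by two. Expect the best Tg around 1.0–1.2.
2. Make a matching series with a long ether diamine, which should give a plateau.
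3. Take infrared spectra before and after stripping. Enamine bands near 1649 and 1597 cm⁻¹ should replace those at 1739 and 1714 cm⁻¹. If 1739 returns at high feed alongside 1238 cm⁻¹, suspect aminal. Unreacted acetoacetate would also show the ketone at 1714 cm⁻¹.
4. Record both Tg and the transition width, which may be large.
5. Judge crosslinking by solvent swelling or rubbery modulus.
6. Since repair needs bond exchange, use fast scanning calorimetry if available. Cool at 0.005–0.1 K/s, heat at 50–1000 K/s, and seek a second endotherm above Tg. For each event, plot ln(β/T²) against 1/T, with heating rate β and event temperature T in kelvin. The slope is −Ea/R. Exchange should have the much lower barrier, and its signal may vanish at very high feed.

The ring explanation is probable, but it comes from one polymer without direct crosslink measurements. Let your own curve and swelling data set the final recipe.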